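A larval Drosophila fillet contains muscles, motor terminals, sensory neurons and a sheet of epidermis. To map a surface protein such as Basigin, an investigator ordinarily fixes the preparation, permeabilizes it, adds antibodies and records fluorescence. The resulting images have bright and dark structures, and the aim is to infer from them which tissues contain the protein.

Brightness is roughly background plus the product of protein abundance and detection efficiency. Darkness therefore implies absence only if efficiency is adequate in that particular tissue.

Using neurons or neuromuscular junctions as positive controls assumes that their efficiency carries over to the epidermis. For rat anti-Basigin, it does not: after fixation they stain well while the epidermis can stay blank. The mechanism is unknown.

If prior fixation prevents detection, binding should come first. An exposed extracellular epitope needs no permeabilization, so bathe the living fillet in primary, 1:100 in detergent-free saline, for 15 minutes at room temperature. Remove unbound antibody with three 3-minute PBS washes, and preserve the tissue with 4% paraformaldehyde for 18 minutes. Then block and apply secondary using Tween-20. Avoiding Triton X-100 is a separate reported requirement of this antibody and is insufficient by itself.

It also follows that intracellular pools are missed and that mobile proteins may cluster, so compare the pattern with a GFP trap. This reasoning rests on qualitative observations with one antibody. For another, test both orders and both detergents against no-primary controls.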